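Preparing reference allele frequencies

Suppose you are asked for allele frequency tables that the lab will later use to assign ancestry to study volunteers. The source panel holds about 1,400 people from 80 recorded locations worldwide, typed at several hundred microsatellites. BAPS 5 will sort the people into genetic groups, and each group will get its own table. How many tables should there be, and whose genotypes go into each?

1. Cluster whole locations first, running ten times with the maximum number of clusters, K, at 30. Save the partition with the best log marginal likelihood (logML). You need this target because clustering people directly at modest K can miss about half the groups in such panels, leaving tables that blend distinct populations.

2. Keep the people, loci, model and default uniform prior unchanged. A partition of locations is also a partition of people, so the scores can then be compared directly.

3. Cluster individuals from the saved partition at K = 30, if your implementation permits. Moving individuals can improve on the grouping by location.

4. If you cannot supply a start, raise K into the high hundreds, going past 700, half this panel, if needed. This also lifts the score above the target.

5. Judge runs by logML, since extra clusters appear before the score catches up. Any run below the target has missed a better partition.

6. Calculate the tables from the highest-scoring individual partition once it matches or exceeds the target.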